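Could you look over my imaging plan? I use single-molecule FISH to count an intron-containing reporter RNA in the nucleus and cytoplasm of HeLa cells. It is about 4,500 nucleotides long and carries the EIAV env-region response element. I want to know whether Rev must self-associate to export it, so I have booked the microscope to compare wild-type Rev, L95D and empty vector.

Your L95D has no added nuclear localization signal (NLS). This substitution disrupts nuclear localization along with multimerization, so cytoplasmic spots would dwindle even for RNAs that tolerate poor multimerization. Fuse an SV40 NLS to its C-terminus, or use E109K, which localizes normally but is milder and can miss dependence.

Stain for Rev, and image a short Rev-dependent control alongside your reporter. The fusion rescues only partly, so look for a reporter deficit clearly exceeding the control's. Dependence tends to grow with length, so your answer covers this transcript alone.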